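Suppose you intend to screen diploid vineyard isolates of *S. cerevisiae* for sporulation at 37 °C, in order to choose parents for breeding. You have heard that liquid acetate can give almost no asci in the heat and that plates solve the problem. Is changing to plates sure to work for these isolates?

No. The benefit is established for SK1 at 25 to 37 °C and for *S. uvarum* CBS7001 at 30 °C. Many pure, non-laboratory *S. cerevisiae* backgrounds fail at 37 °C even on plates. Plates are still the place to start, because liquid alone could make you discard a capable parent.

To check your isolates, grow overnight cultures in 5 mL YPD at 30 °C. Centrifuge each for two minutes at 2000 rpm and resuspend in 450 µL sterile water. Spread 150 µL per plate on 2% agar containing 1% potassium acetate, 0.1% yeast extract and 0.05% glucose, and incubate for ten days. Within the following three days, suspend a quarter lawn in 1 mL water for scoring.

Run your liquid procedure alongside, with triplicates of both methods at 37 °C and at a moderate temperature such as 25 °C. Score everything alike, counting at least 200 cells twice for the fraction that are asci. The cooler set exposes isolates that sporulate poorly regardless of heat. Choose your parents from this comparison, and reject none on its liquid count alone.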